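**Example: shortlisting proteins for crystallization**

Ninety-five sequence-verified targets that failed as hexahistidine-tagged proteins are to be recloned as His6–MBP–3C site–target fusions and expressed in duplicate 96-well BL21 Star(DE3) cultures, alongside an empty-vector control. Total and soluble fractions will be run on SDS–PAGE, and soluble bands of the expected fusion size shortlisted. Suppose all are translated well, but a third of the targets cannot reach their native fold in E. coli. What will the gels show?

My first thought is that targets unable to fold should aggregate and disappear from the soluble lanes. But I have to ask what keeps a fusion in the supernatant. MBP is a large, very soluble partner that folds on its own, and it can keep a misfolded passenger suspended, often as soluble aggregates that survive routine clarification. SDS then erases the distinction, so folded and misfolded fusions run at the same size.

Would that affect enough targets to matter? I think so, because this is common behaviour for MBP fusions, and these targets were selected for having already failed. Some will still pellet or be degraded to an MBP-sized band, but I can't count on that to remove them. The empty vector only shows that MBP itself is soluble, and duplicates will reproduce the same misleading result.

I therefore expect fusion-sized bands in nearly all total lanes and in most soluble lanes, including many of the roughly 32 targets that cannot fold. The shortlist will probably exceed the roughly 63 foldable targets, and the gels won't identify the false hits. Before choosing crystallization candidates, I would cleave with 3C protease, spin again and look for the released target in the supernatant, then check survivors for a monodisperse gel filtration peak and, ideally, cooperative thermal unfolding.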